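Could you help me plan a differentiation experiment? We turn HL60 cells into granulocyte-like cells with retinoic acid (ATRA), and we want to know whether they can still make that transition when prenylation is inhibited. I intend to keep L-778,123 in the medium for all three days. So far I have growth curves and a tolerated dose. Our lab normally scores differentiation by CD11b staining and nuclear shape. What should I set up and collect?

Base your answer on granulocytic mRNAs, and confirm it in cultures that see the drug for only 24 hours. Continuous L-778,123 keeps surface CD11b low and nuclei unsegmented even while the differentiation program runs, so your two routine scores could give the same wrong answer. The respiratory burst is impaired as well. Growth curves won't help, since the compound stops proliferation by itself.

1. Prepare four conditions: untreated, compound alone, ATRA with vehicle, and ATRA with compound.
2. Seed a second set of both ATRA conditions. After 24 hours, wash away both agents and return these cells to fresh medium. That pulse is enough at 5 µM ATRA. If you use less, check that the washed vehicle cells differentiate, and put ATRA back in both washed cultures if they don't.
3. On Day 3, check viability and run RT-qPCR for ITGAM, ITGB2 and JAML. Ideally, add genes that ATRA normally represses or leaves alone.
4. Make sure your reference is stable, because ribosomal gene expression and RNA per cell decline with differentiation. Take ΔCt = Ct(target) − Ct(reference), subtract the untreated ΔCt to get ΔΔCt, and report 2^(−ΔΔCt).
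5. Assay surface markers and burst in continuous and washed cultures, keeping nuclear shape as a separate observation.

The program is proceeding if the panel climbs well above both ATRA-free controls and resembles the ATRA control. There is no validated cutoff, so weigh partial induction against the variation between independent experiments. After washout, look for markers and burst to develop while nuclei stay round. You need both tests, because RNA cannot prove functional maturity and recovery alone could reflect a reversible block. Claim a block only if viable cells also fail to induce the transcripts.

This advice rests on one inhibitor in one cell line, and impaired trafficking is an inferred explanation for the low staining.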